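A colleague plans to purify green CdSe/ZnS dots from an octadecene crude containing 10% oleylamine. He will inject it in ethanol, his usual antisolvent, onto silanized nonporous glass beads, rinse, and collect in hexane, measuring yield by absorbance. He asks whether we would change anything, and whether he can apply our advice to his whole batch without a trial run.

Load and wash with methanol, which leaves the oil as a separate phase, then wash with ethanol and elute with hexane. Precipitation does not guarantee sticking. Ethanol agglomerates don't visibly adhere to flat slides, and whether columns retain them is unknown.

He can rely on ethanol mixing better with oil and ligands, which suits it to the later wash. Capture from methanol is established only for a formulation with 19% oleylamine, so that part needs a trial. He should run a small column and commit the batch only if it retains his dots.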